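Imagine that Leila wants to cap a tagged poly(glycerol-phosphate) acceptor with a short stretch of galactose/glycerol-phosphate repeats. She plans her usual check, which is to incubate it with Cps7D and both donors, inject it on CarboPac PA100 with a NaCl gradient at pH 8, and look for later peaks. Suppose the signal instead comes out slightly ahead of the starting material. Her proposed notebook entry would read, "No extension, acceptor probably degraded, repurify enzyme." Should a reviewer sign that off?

Poly(glycerol-phosphate) acceptors carrying a short stretch of these repeats elute earlier than the starting material on this column. An early peak is therefore just what a successful reaction would give. Galactose weakens retention, and on short tagged acceptors it roughly cancels the later shift from each added glycerol-phosphate. Leila's expectation of a later ladder suits glycerol-phosphate homopolymers, but it fails for short additions of the mixed repeat.

She should score the reaction by high-percentage PAGE, which separates by size and charge and shows the extension clearly. A starting load is 10 µl of sample mixed with 10 µl of 2 M sucrose. The 25% gel needs her reaction, the untreated acceptor and a parallel incubation lacking acceptor, all stained with Alcian blue/silver. Without that third lane, untagged polymer made from scratch could pass for her product. The column remains useful for single transfers and for longer polymers.

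The reviewer should return the entry unsigned and put the repurification on hold. Leila should run those three lanes and record extension if new products appear only where acceptor was supplied.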